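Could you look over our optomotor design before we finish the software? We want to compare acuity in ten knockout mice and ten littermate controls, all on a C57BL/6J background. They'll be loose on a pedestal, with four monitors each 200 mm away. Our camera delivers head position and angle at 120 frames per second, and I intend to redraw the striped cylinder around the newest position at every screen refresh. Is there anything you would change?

Yes, I would make the cylinder follow more gently. Quick recentering leaves mice looking agitated, and it can become self-sustaining as the mouse jerks, the image follows and the mouse jerks again. They are probably startled by the shift, though tracker jumps could be the culprit. This comes from one rig with young C57BL/6J males, so watch for it in your knockouts. An effect on acuity scores hasn't been established.

First, drive the center with a rolling mean of head position, keeping stripe motion and scoring angles separate. This breaks the loop and gives normal acuities, though improving the tracker might do as well.

Next, try 20 frames with live mice, since playback can't react. At your rate that is just a sixth of a second, so you may need more. Plot head and center together, and add frames until shifts and jerks stop triggering each other.

Then divide the head-to-center gap by 200 mm. A 6 mm gap means up to roughly 3% error in spatial frequency.

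Finally, freeze the shortest successful window for both genotypes.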